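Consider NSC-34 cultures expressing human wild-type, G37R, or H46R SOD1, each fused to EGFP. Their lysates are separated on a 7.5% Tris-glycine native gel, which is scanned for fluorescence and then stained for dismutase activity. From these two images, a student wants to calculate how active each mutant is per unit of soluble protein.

The usual calculation divides clearing by fluorescence, but here the two signals count different molecules. Within the linear range, an amount n of fusion gives fluorescence F = kn. If its activity per unit is a, background-subtracted clearing is C = c(an + H), where H is overlapping mouse SOD1 activity and c and k are detection constants. Therefore:

C/F = (c/k)(a + H/n).

The unwanted term grows as expression falls and matters most when a is small. If H equals an, the estimate doubles. Normalizing to wild type cancels c/k but leaves the host term.

We must therefore make H negligible by separation. EGFP fails to achieve this on these gels despite its added mass, because charge and shape also govern migration. Remake the fusions with tdTomato, retaining EGFP for images and denaturing blots. Measure the same fusion species in every lane, exclude the host band, and calculate:

Relative activity = (C/F of mutant)/(C/F of wild type).

The actual EGFP bias is unmeasured, and the separation evidence is qualitative. Verify that untransfected and inactive G85R-tdTomato lysates produce no clearing in the measured regions.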